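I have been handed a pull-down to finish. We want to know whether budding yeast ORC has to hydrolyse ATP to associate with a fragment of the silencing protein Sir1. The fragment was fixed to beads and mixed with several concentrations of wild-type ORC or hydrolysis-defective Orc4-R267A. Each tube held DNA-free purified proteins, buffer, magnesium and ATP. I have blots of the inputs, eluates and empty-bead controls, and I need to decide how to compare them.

An eluate band appears when ORC sticks to the bait and survives the washes, so after background subtraction its intensity reports a contact between proteins.

Is there a reason to distrust the mutant here? I would worry if recovery depended on gripping an origin. In gel shifts at around 150 mM KCl with plenty of competitor, R267A lacks the severalfold boost that ATP gives to wild-type DNA binding. A weak band can then be mistaken for a need for hydrolysis, and wild type with ATPγS is the better comparison. But these tubes contain no DNA, and the bait is a protein. Poor origin binding cannot lower this signal.

I will therefore compare the two preparations as planned. For each, I will subtract the empty-bead signal, divide by input, and plot recovery against ORC concentration, using exposures in the linear range. Matching curves below saturation would mean that this association does not need ORC's hydrolysis. A lower mutant curve would call for follow-up, as it would with any substitution. My conclusion will cover Sir1 binding off DNA.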